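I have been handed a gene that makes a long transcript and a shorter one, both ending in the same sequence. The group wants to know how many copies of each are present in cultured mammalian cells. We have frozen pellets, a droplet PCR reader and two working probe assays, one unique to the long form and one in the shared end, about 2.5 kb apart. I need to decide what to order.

I will recognize a long molecule by both signals landing in one droplet, so its cDNA must be continuous. Our hexamer kit would copy it in pieces, and I would count spurious short forms. Pooled reverse primers would do likewise.

I therefore need SuperScript IV and one gene-specific primer just downstream of the shared amplicon, which can preserve linkage over nearly 3 kb. I will extract cold without vortexing, aim for an RNA integrity number above 9, and copy about 500 ng of DNase-treated RNA in a tube. Then I will partition it, diluted until under 20% of droplets are positive. Long copies per droplet approximate −ln(1 − f), where f is the double-positive fraction.

Were this purified synthetic RNA, I would consider one-step RT-ddPCR with Poisson-corrected linkage, which can approach electrophoresis even around 9 kb. But either workflow can make whole RNA look broken, and labs disagree for unknown reasons. I will first run full-length DNA, then RNA of known integrity, and finally check that knocking down the long form leaves short counts steady.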